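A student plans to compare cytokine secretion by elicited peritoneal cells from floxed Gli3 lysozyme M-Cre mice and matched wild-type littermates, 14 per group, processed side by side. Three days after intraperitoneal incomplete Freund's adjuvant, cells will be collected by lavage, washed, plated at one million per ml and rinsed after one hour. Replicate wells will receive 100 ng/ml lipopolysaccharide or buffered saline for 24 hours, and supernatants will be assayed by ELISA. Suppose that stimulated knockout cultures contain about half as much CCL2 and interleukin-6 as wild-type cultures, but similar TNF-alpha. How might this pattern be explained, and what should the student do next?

Plating equal numbers and rinsing after an hour enriches for adherent macrophages, which lipopolysaccharide activates through TLR4. Could the adjuvant have recruited a different cell mix in the knockouts? Having half as many responsive macrophages should also lower TNF-alpha, yet it is unchanged. A maturation difference would have to affect CCL2 and interleukin-6 selectively, which is possible but would itself reflect altered macrophage responsiveness.

The simplest explanation is that Gli3 supports a subset of TLR4 responses, directly or indirectly, while initial sensing remains intact. The student should next confirm Gli3 deletion, measure Ccl2, Il6 and Tnf mRNA over a stimulation time course, and test whether restoring Gli3 rescues secretion.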